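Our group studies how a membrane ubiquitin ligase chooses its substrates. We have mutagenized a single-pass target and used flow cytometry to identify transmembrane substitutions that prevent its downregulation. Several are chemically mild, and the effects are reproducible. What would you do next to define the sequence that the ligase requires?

Your mutants establish that certain substitutions are incompatible with downregulation, and I would claim no more yet. A ligase can accept a nearly featureless helix and still be thwarted by one mild change to the native one. Repeating the assay, confirming expression or showing ligase specificity cannot separate that interference from the loss of a needed residue.

The deciding experiment is to erase the sequence. Substitute polyvaline for the complete hydrophobic segment without changing its length. Keep the anchors at its boundaries, which are often tryptophans, as well as the juxtamembrane regions and cytosolic lysines. Proceed only if the protein assembles and has comparable surface expression.

Run this construct with wild type and a resistant tail truncation. Score each as 1 − (log P − log B)/(log M − log B), where P is geometric mean fluorescence with ligase, M is that without ligase, and B is that of cells lacking the target. Zero means no downregulation, and one means a fall to background.

A score like wild type makes the replaced side chains dispensable and interference the likely explanation for your mutants. A score near the truncation favors a requirement, more strongly if another ligase still acts. Try polyleucine too if the native segment contains valines.

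Next, extend the scan several residues into both flanks, where specificity can also reside. Assess membrane positions from their nonpolar and weakly polar substitutions. Look for sites where almost every such change hurts, echoed at spacings of three, four and seven residues. Suspect interference when hits surround the helix and depend on what was introduced. If polyvaline was resistant, reintroduce your candidates into it, allowing for weak rescue.

This approach rests on limited evidence with overexpressed ligases, so let your own replacement decide. It cannot prove physical contact or tell a binding defect from a failure of the proteins to encounter each other.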